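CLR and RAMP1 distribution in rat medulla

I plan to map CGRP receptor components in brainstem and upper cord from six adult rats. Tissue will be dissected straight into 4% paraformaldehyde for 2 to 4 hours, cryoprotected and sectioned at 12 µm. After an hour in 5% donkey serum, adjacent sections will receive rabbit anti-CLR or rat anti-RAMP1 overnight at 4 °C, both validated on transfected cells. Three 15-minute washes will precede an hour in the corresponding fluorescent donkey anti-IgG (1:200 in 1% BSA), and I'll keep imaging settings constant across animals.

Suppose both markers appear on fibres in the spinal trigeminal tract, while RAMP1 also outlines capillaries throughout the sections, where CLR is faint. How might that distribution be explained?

Let's follow a molecule of the rat's own IgG. At death it is circulating in plasma at several milligrams per millilitre. We don't perfuse, so it stays in the vessels, where paraformaldehyde crosslinks it to the surrounding proteins and walls. It survives cryoprotection and washing, and donkey serum does nothing to hide it. Then we add donkey anti-rat IgG, which binds it just as it binds our rat anti-RAMP1.

On the adjacent CLR section, that same molecule meets an anti-rabbit secondary and stays largely dark. We therefore expect capillaries throughout the tissue in the RAMP1 channel alone, with ample IgG to make them bright. Validation on transfected cells would not reveal this, and constant imaging settings would simply reproduce it.

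Could we instead be seeing real RAMP1, perhaps paired with the calcitonin receptor? That is possible, but widespread capillary staining is already expected without it. The fibres are more convincing, because the blood-brain barrier largely excludes IgG from the tract and the rabbit CLR antibody labels fibres there too.

Our likeliest reading is that the capillary signal is endogenous rat IgG, while the fibres probably carry CGRP receptor components, although adjacent sections cannot establish colocalisation. We should run the anti-rat secondary without primary, expecting the capillaries to persist and the fibres to disappear. To assess vascular RAMP1, we should use a directly labelled or non-rat primary, or block with unlabelled anti-rat Fab fragments. Perfusing future animals would also reduce the background.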